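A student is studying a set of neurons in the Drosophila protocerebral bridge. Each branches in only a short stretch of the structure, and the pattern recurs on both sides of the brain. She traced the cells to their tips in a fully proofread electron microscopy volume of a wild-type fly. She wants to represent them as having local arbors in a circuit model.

**Question 1. When can a recurring short arbor mislead?**

It can mislead when every example comes from one driver line, which may have stunted the cells. One then checks known types in that line and confirms the target's shape independently.

**Question 2. Does that concern apply here?**

It does not. These cells were traced in a wild-type fly, so no driver could have altered their growth.

**Question 3. How should she proceed?**

She should measure each arbor's extent and model the local branching as traced, without adding a full-width alternative.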